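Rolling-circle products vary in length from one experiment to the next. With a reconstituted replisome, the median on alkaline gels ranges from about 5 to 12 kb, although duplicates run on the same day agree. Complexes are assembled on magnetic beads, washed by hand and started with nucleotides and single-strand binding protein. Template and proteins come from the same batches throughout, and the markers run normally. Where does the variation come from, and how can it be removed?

The hand wash is the likeliest source. Its duration and vigour determine how much protein stays bound and how much free polymerase carries over, and duplicates washed together share those conditions.

Split one assembly and compare two, four and six washes, plus a ten-minute delay before starting. If lengths shift, fix the wash number, volume, temperature and time to start. Remove all liquid without letting the beads dry, and change tubes at the last wash.

If washing makes no difference, check reaction temperature and the nucleotides. Use a thermostatted mixer, prewarmed start mix and single-use nucleotide aliquots.

Run an unwashed reaction each day to separate wash effects from reaction conditions, and normalise to a same-day washed standard if some variation remains.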